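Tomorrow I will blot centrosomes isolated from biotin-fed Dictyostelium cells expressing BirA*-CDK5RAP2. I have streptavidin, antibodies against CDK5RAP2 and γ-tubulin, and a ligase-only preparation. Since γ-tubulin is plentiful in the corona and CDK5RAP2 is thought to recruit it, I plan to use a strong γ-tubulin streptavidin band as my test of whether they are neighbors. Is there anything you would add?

Expect that band to be faint or absent even if they are neighbors. Dictyostelium γ-tubulin takes up biotin so poorly that closeness does not ensure a signal.

Add a strain with the ligase on γ-tubulin, and check that the fusion reaches the centrosome. Align streptavidin and antibody strips from one blot, and compare them with your control. Look for strong CDK5RAP2 labeling alongside a weak fusion band and little or no endogenous γ-tubulin signal. That combination supports proximity and points to γ-tubulin being a poor substrate. Specific, strong labeling in one direction is enough.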